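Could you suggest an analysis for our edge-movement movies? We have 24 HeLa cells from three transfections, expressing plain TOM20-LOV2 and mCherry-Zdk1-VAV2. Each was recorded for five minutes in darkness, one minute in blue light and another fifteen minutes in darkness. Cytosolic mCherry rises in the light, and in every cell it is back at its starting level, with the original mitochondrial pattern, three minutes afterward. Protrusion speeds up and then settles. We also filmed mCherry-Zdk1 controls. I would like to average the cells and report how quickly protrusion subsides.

Averaging is appropriate here. It becomes misleading in LOVTRAP experiments when some cells release their cargo but fail to recapture it. The plain TOM20-LOV2 anchor can aggregate, leaving cargo in the cytosol long after LOV2 has reverted, and a lingering response then looks like biological memory. Your mCherry returns to the mitochondria and reaches its cytosolic baseline in every cell, in the very movies you want to analyze. You can keep the anchor and use all 24 cells.

1. Subtract the background, correct the mCherry signal for bleaching, and align the movies so that time zero is the moment the blue light goes off.

2. Outline each cell in every frame and calculate protrusion speed, using the same segmentation settings and frame interval throughout.

3. Subtract each cell's mean speed before illumination from its trace, so that you compare changes from its own resting behavior.

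4. Process the mCherry-Zdk1 controls identically. They show whether illumination and release of the tag alone affect the edge.

5. Average the cells within each transfection, and display those means over the individual traces.

6. Fit the falling part of each mean with v(t) = C + A·exp(−kt), leaving the plateau C, amplitude A and rate k free. The half-time is ln(2)/k. If the residuals show a systematic pattern, read the time to half decline directly from the curve.

7. Report the mean and spread of the three half-times, and plot cytosolic mCherry on the same time axis.

Describe the result as the decline in protrusion after a one-minute pulse. That interval includes the time needed to recapture VAV2. Any extra protrusion remaining after the cargo reaches baseline, and absent from the controls, can reasonably be attributed to downstream processes winding down.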